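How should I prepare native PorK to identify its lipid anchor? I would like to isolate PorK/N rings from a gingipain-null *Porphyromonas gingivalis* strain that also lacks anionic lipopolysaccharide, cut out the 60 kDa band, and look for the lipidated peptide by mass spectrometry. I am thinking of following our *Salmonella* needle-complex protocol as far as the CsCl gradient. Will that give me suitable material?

Change the isolation first, or your slice may be largely another protein. Needle-complex preparations use lysozyme before lysis, and in a strain with those same two deficiencies, that route leaves the rings buried in OmpA-like proteins. Some migrate at about 60 kDa, right where you intend to cut. Lipidated peptides are hard enough to detect without that background.

PorK and PorN become the main proteins of the fraction in that strain with the following route. Extract the cells for 45 min on ice with 1% dodecyl maltoside (DDM), clear at 10,000 × g for 25 min, and ultracentrifuge at 142,000 × g for 40 min. **Now treat the pellet with lysozyme**, at 0.5 mg/mL for 15 min at 37 °C, in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors. Ultracentrifuge as before, discard the supernatant, and take the pellet to CsCl.

Confirm from ordinary tryptic peptides that the band is PorK, then commit the rest to the anchor analysis.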